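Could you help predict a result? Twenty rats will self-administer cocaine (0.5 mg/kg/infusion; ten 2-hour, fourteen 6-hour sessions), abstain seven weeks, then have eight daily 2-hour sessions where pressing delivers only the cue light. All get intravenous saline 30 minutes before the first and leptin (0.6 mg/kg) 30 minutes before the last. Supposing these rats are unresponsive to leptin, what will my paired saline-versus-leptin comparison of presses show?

Your saline measurement comes from the first session without cocaine and your leptin measurement from the eighth, so what matters is how much pressing changes between them anyway. After extended access and seven weeks of abstinence, cue-driven seeking should be strong, and the first session captures it at its highest. By the eighth, the rats have had fourteen hours to learn that neither lever nor light brings cocaine.

As rough estimates, I would expect 80 to 150 presses in the first session and 15 to 40 in the last, with the steepest fall over the first three days. The cue will sustain some responding, and there will be a little spontaneous recovery overnight, but neither should come close to offsetting extinction. If the mean drop were 70 presses with a standard deviation of 50, twenty rats would give a standard error near 11 and a paired t of about 6. Pairing cannot remove this effect because every rat receives the same order.

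You will most likely see a large, significant reduction under leptin, roughly 60 to 85%, even though leptin does nothing. To test the drug, randomise rats to leptin or saline before the first session, matching groups on cocaine intake, while there is still plenty of pressing to suppress. If session eight is your interest, give half saline and half leptin that day, with session seven as the baseline, accepting that low responding will make suppression harder to detect.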